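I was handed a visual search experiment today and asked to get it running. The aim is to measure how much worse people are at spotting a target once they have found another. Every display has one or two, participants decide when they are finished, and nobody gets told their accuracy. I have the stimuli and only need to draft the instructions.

My instinct is to write "one or two", but that promises a first find. People would keep hunting for lone targets without trying harder for second ones. My estimate, P(easy alone) × P(hard alone) − P(both), would grow through its baseline alone.

So I'll say "you may find zero, one or two", add some empty displays, and let Done work immediately. I can't predict exactly how much this matters here. If pilot participants miss lone targets mostly by running out of time, I'll look for anything still implying a guarantee.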